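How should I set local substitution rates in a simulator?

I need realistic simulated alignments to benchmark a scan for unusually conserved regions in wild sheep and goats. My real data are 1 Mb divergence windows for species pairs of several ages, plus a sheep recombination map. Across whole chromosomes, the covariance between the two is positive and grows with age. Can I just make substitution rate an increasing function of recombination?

Your windows record ancestral diversity plus substitutions shaped by competing forces. Recombination can speed substitution through GC-biased gene conversion and slow it by making purifying selection more efficient. If the first dominates at highly recombining ends, the overall covariance can be positive even though the interior covariance is negative.

Your function would then speed up exactly the interior windows that should be slow, and the benchmark would misjudge how often ordinary windows look unusually conserved.

Look for terminal upturns in divergence that strengthen with age. Where you find them, calculate covariances for the middle half too, moving the boundary to confirm the sign. Regress covariance on split time and divide the slope by two. That is the rate–recombination covariance your simulated interior should match. Bootstrap the same blocks across pairs, and check whether exons or GC content explain it.

If it is negative, let interior rates decline with recombination and model the ends separately. This reproduces the pattern without proving its mechanism. Reports of the reversal are inconsistent, so verify it chromosome by chromosome.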